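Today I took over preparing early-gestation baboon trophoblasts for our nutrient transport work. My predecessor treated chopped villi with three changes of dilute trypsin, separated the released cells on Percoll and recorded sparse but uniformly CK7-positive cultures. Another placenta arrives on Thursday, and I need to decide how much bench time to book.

I should book enough for eight digests. Rhesus villi can give their richest, cleanest trophoblast harvest after round three, so stopping there might waste our best cells. Whether baboon tissue behaves similarly needs checking. I will purify and plate each round separately, then stain for CK7, vimentin and nuclei at 24 hours, since CK7 alone conceals double-positive cells. Rounds with at least 90% CK7-positive, vimentin-negative cells and good yield, attachment and thaw recovery will define our pool. Falling yield or rising vimentin-only counts will tell me where to stop in future.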